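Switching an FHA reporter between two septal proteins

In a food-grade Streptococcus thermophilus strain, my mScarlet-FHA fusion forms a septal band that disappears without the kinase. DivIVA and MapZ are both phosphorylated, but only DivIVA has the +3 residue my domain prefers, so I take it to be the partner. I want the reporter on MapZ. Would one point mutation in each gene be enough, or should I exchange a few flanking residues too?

Best answer: Most people would transplant the motif, and the flaw is that preferences measured on peptides need not govern recruitment by intact proteins. Even exchanging −2 through +3 can leave the old partner recruiting and the new one invisible, with both still phosphorylated. Do not expect more from a point mutation.

DivIVA might offer a second binding surface, or it might provide most of the available phosphothreonine. I would proceed this way.

1. Confirm the partner by making each phosphothreonine an alanine and measuring septal enrichment. Inspect cell shape in your actual medium, since defects can vary with it. Removing the main site may erase the band without revealing another target.

2. Express FHA domains with contrasting preferences. If every one tracks DivIVA, suspect abundance, accessibility, or slow dephosphorylation.

3. Make your swap to learn how much the motif contributes, and verify phosphorylation of both products.

4. Run AlphaFold3 with the domain and each full phosphorylated protein. Similar confidence scores are possible, so compare the interfaces and predicted aligned errors. Look for contacts specific to the true partner beyond its phosphopeptide, such as a downstream helix meeting a loop outside the canonical pocket. Take positions from your own models.

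5. Test that contact from both sides, which is the most informative experiment here. Change a couple of substrate residues, replace the facing reporter residues with those of a non-recruiting homolog, and combine the changes. Look for weaker bands singly and further weakening together. Rule out reduced phosphorylation, lower reporter levels, and bright aggregates.

6. In a strain lacking the original site, try giving MapZ both surface and motif, or screen other domains. Accept only signal requiring the kinase and MapZ's threonine. Restore the original site and retest if you need it present.

That last step is unproven. The contact idea rests on limited modeling and imaging, without affinities, and availability remains a hypothesis.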